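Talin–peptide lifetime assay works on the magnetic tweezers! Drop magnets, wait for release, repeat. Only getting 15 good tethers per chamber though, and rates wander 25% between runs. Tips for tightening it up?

Nice! Those numbers are respectable, and the wander may be mostly counting noise: 15 lifetimes give about 26% error, while 100 give 10%. If your tethers rebind, cycle each more and bootstrap by tether.

If you already have hundreds of events, suspect force differences, since beads vary and rates depend steeply on load. Calibrate each bead from its fluctuations, rezero magnet height for every chamber and hold temperature within a degree. Keep the low-force rebinding wait fixed, too.

For yield, try a threefold concentration series of construct on fresh, well-passivated surfaces, backing off when double tethers appear. If that doesn't help, just record more fields. Including one reference force in every run will show whether you're improving.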